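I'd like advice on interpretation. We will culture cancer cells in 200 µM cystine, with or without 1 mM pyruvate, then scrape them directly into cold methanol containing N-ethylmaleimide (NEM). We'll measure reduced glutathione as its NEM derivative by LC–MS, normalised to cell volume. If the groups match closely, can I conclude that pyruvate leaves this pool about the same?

Oxidation during handling is the usual concern, but you cap the thiols as you extract. Your design does resemble those in which a hidden contributor pads a total and masks a change, as muscle does when calipers are placed around a tiny mouse cheek tumour.

Such padding needs a second source of signal. With cysteine there is one, because pyruvate binds its thiol and neighbouring amino group in a ring, from which NEM pulls it back out. You are measuring glutathione, however, where that amino group is occupied in a peptide bond. It cannot make the same ring, and NEM remains appropriate.

Go ahead with 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7. If independent cultures give a narrow confidence interval around no change, conclude that reduced glutathione is about the same at that harvest time.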